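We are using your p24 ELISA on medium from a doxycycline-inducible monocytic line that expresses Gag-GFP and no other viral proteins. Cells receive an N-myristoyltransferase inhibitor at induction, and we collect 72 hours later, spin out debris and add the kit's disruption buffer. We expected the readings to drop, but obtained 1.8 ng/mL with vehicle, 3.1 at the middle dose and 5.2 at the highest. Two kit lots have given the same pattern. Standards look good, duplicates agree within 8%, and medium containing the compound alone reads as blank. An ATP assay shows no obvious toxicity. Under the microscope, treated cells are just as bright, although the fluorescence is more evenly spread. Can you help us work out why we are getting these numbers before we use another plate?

The likeliest explanation is soluble Gag-GFP. Without myristoylation, Gag can't assemble at membranes, which fits your diffuse fluorescence, but it can apparently still leave viable cells by an unknown route. The ELISA also measures free Gag, so readings can rise severalfold while particle release collapses. Modest cell death, which ATP assays can miss, could contribute. Soluble Gag may also be detected more efficiently than incompletely disrupted immature particles.

Before using another plate, pellet retained medium through 20% sucrose (100,000 g, 90 minutes) and blot equivalent fractions of the top layer and pellet for GFP or p24. I'd expect a weaker or absent pellet band with treatment, and extra signal on top would confirm free protein. If the pellet rises, suspect vesicles or debris and try a density gradient. If neither rises, suspect detection and ask us about stronger disruption.

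Report your current readings as "total supernatant p24". Next time, check LDH (harvest at 24 hours if it's raised) and assay pellets relative to cellular Gag, ideally with a nonmyristoylated G2A control.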